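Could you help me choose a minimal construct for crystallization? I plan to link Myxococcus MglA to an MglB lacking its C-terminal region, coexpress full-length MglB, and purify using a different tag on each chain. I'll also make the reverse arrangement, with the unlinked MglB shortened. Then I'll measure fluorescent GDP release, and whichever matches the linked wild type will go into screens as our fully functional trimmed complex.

Choose by composition first. Shortening the linked MglB partly breaks up the complex, yet GDP release stays nearly normal. If the liberated full-length dimers are lending their helix, that rate would not even reflect your intended molecule. Hydrolysis does expose the defect.

Keep both mutants and the wild type at your assay's concentration and temperature, in its buffer, for a full run. Then gel-filter with light scattering, since free dimer and intact complex coelute. Shortening the unlinked MglB leaves the complex whole and active, so confirm that construct's mass and send it into screens.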